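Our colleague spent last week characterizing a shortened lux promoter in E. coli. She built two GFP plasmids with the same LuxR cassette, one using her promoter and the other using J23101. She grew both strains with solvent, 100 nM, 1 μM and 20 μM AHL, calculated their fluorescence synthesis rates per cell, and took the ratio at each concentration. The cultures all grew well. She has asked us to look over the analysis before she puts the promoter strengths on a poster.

She should recalculate every point against the J23101 culture that received solvent alone. Her other reference cultures contained both LuxR and AHL, which can jointly repress this supposedly constant promoter without harming growth. Repression by a fraction r raises a ratio by 1/(1 − r). Her top point could therefore be roughly four times too high, with smaller errors at the lower doses.

Her plasmids can stay as they are, since sharing the cassette balances its burden. She should confirm that each rate is S = (dF/dt)/OD, calculated from background-subtracted fluorescence and optical density and averaged over exponential growth. The poster should show Relative Promoter Units as S(test)/S(solvent reference) and describe that reference as having LuxR without AHL.

Her induced references still serve as a check, giving r = 1 − S(induced reference)/S(solvent reference). The evidence for this effect comes from a narrow range of conditions, so her plasmids may behave differently. She can establish specificity by showing that the drop vanishes without LuxR and that PlacIQ stays steady with both components present.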